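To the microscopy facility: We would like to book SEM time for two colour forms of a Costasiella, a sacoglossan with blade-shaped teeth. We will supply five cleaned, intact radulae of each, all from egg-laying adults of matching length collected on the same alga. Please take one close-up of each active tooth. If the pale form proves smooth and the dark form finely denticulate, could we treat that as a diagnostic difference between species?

Thanks for the request. A difference between juveniles and adults is the first thing most reviewers would suspect, but your animals will all be mature and matched in size.

The harder issue is that a diagnosis says one group lacks something, while your images would cover just one of its many copies in each animal. Seeing a feature once establishes it. Failing to see it once establishes absence only if the copies are alike, which this design cannot test.

Your result would therefore show that the dark form makes denticles and that five pale active teeth show none. Pale animals could still carry them elsewhere, in which case you would have exaggerated the gap and perhaps named a species on a shared trait.

In Elysia, another sacoglossan, the two states can occur within one radula, and an old tooth in the descending limb can be denticulate when the working tooth is smooth. The evidence is slight and the cause unknown, so I can only suspect the same in your genus.

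To find out, I suggest a longer booking. We would mount the radulae sideways, number the teeth from the active one, and image every exposed, fully formed edge in both limbs, tilting wherever one seems smooth. You would receive a score for each position, with obscured or broken edges marked unscorable, and totals for each limb. If pale animals are smooth throughout, you can report that with our coverage and resolution. If any radula is mixed, illustrate both states and rest the species question on tooth tips, reproductive anatomy and DNA as well.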